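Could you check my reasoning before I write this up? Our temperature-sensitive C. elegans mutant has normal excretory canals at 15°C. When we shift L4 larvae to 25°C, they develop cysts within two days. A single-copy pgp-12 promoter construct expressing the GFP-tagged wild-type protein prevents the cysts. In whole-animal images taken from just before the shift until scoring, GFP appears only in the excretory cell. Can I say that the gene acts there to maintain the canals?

The usual approach reads rescue as cell autonomy, which can mislead for hatching phenotypes because pgp-12, like glt-3, is also expressed in other embryonic tissues. Those cases need confirmation with the T28H11.8 promoter or cell-specific depletion.

Your animals, however, lose gene function only from L4, and you have verified where the rescuing protein is throughout that period. Go ahead with your interpretation. Report cyst frequencies alongside those of shifted siblings lacking the transgene, show the images, and conclude that expression in the excretory cell suffices for canal maintenance. You need no second driver.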